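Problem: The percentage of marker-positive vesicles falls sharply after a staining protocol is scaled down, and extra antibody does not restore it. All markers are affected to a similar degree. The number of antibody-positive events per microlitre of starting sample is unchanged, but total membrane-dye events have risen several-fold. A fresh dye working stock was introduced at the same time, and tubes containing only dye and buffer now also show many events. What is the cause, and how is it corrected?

The new dye stock is almost certainly forming aggregates or micelles that are counted as vesicles. These inflate the denominator, so every marker percentage falls while the antibody-positive count stays constant. Extra antibody cannot help because the staining is working.

Remake the working stock from fully dissolved dye in the recommended solvent, checking the dilution and that the final concentration did not rise when the volume was reduced. Dilute it just before use and titrate to the lowest concentration that resolves vesicles. If background persists, remove excess dye by size-exclusion chromatography or use a less aggregation-prone dye.

Compare old and remade stocks in identically processed dye-only tubes. The blank should fall and the percentages recover. Detergent alone is not a sufficient check, because it can also dissolve dye aggregates.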